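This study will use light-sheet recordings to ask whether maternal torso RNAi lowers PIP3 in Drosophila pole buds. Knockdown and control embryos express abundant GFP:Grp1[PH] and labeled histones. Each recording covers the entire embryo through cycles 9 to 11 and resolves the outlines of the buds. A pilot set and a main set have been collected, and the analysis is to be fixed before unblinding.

Polar fluorescence arises wherever abundant sensor accumulates, possibly including on other lipids, and can persist or widen without Torso. Regional brightness could thus conceal a decrease. We will instead divide raw mean membrane intensity by mean cytoplasmic intensity in each bud, excluding nuclei, and average within embryos. Full curves will be aligned on cycle 10 metaphase, since slightly earlier frames may show no difference. The pilot will fix the time for a Mann–Whitney comparison of embryos. Because supporting evidence is sparse, we will recheck with weaker sensor expression.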